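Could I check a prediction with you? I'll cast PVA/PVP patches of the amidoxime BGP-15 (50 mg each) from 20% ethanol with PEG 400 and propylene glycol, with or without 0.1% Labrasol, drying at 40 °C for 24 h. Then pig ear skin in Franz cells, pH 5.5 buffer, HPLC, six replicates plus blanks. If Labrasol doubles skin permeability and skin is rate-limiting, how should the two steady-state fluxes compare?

Let's follow the 50 mg from the casting solution to the HPLC peak. During drying, the ethanol and most of the water leave, perhaps with some propylene glycol, while BGP-15 and essentially all the Labrasol stay. Some drug could crystallise as the film concentrates, and only dissolved drug drives flux. For that to cancel a doubling, Labrasol would have to halve the drug's thermodynamic activity, by changing crystallisation or holding it in micelles. At 0.1%, it is a minor component beside the drug, polymers and plasticisers, and BGP-15 is water-soluble with little reason to enter micelles. We can expect nearly the same driving force in both patches.

Next the drug crosses the skin, where some is retained and some of the amidoxime might be reduced or hydrolysed. Binding mainly lengthens the lag before steady state. Metabolism in excised skin is probably limited, and a similar fractional loss in both groups would leave the ratio intact. We would need extensive, saturable loss to distort it, and nothing here suggests that.

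Finally, could the patch run down or the receptor fill up? Even at an illustrative 50 µg/cm² per hour over 2 cm², we would move only 2.4 mg in a day, which is small against the load if most of the patch is mounted. At pH 5.5, the drug's piperidine is protonated, so it stays readily soluble in the receptor and sink conditions should be easy to maintain.

With skin rate-limiting, flux is permeability multiplied by an essentially unchanged driving concentration. We should therefore see about twice the steady-state flux with Labrasol. We read that from the slopes of the linear parts of the cumulative permeation curves, corrected for withdrawn samples, since totals at a fixed time also depend on the lag.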